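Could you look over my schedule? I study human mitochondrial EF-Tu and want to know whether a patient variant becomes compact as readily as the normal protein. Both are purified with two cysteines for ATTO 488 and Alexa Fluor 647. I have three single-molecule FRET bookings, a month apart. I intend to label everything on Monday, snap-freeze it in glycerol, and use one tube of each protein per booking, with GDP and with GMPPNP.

Replace Monday's large labeling with a small one before each booking. EF-Tu carrying these dyes can acquire a population at efficiency 0.9–1 after thawing, even when flash-frozen in 25% glycerol. If that happened in just one of your two tubes, you could attribute a storage effect to the mutation. The evidence is a practical observation on one protein and dye pair, so your mitochondrial version needs its own check.

1. Label both proteins shortly before use, ideally from recent purifications. Hold them on ice in the dark, measure promptly, and freeze only spares.
2. Predict each state's efficiency from E = 1/[1 + (R/R₀)⁶], where R is the dye separation and R₀ is about 53 Å. A compact state near 0.8 could merge with the spurious population.
3. As starting conditions, incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, checking that both proteins tolerate this. Dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA. Measuring straight after adding GDP can overstate the compact fraction.
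4. Record replicate never-frozen histograms with GDP and GMPPNP. Give each protein its own reference, since the variant may really differ.
5. Run GDP first at every booking and on every thawed spare. Select doubly labeled molecules and calculate the fraction above 0.9. If it exceeds that protein's reference by more than fresh replicates vary, label again. Trimming off those bursts would remove real compact molecules too.
6. Confirm that GMPPNP shifts the normal protein toward compact, and reproduce any difference in at least three measurements from two purifications.

One good spare does not clear the others, because the problem appears unpredictably. Unfrozen shelf life is also unknown, so apply the same control to protein kept on ice. If thawed samples repeatedly match fresh ones, you can reasonably return to freezing.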